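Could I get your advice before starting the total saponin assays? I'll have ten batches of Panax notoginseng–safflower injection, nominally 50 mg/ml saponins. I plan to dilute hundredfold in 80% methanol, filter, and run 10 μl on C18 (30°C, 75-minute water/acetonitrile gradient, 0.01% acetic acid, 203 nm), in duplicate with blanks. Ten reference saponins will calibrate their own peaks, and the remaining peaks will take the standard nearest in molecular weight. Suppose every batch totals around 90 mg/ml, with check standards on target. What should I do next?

Let's ask what the injection contains that our standards don't. The standards are pure saponins, whereas the product also contains safflower constituents, including flavonoid glycosides and quinochalcone pigments. On-target check standards show that the instrument measures those ten saponins properly, and blanks clear the solvents. Neither tells us whether the remaining peaks are saponins.

When we borrow a calibration, we assume that absorbance per unit mass cancels between the unknown and the standard. That is reasonable for related ginsenosides, but molecular weight doesn't determine absorbance. Most of these saponins absorb weakly at 203 nm through an isolated double bond, while an aromatic flavonoid can absorb roughly ten or more times as strongly per milligram.

Is that enough? Our excess is 40 mg/ml. With a tenfold to twentyfold response difference, only about 2–4 mg/ml of such compounds would supply all of it, which is plausible with safflower in the formulation. Every batch shares that recipe, so agreement among ten batches would simply repeat the bias. Response differences among genuine minor saponins could contribute, particularly from any with conjugated dienes, but are less likely to explain an 80% excess alone.

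So we should treat 90 mg/ml as a probable overestimate and hold off reporting it. First, we split the existing total into the ten directly calibrated saponins and the peaks with borrowed calibrations. We expect the first subtotal to be near or below 50 mg/ml, with the excess in the second. Next, we examine those peaks by diode array, where strong bands around 265 and 350 nm, or near 400 nm, flag flavonoids and pigments. We also run a safflower-only extract to reveal overlap with the ten named peaks. Finally, we confirm identities by LC-MS and sum only genuine saponins, ideally cross-checking with charged aerosol or evaporative light-scattering detection.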